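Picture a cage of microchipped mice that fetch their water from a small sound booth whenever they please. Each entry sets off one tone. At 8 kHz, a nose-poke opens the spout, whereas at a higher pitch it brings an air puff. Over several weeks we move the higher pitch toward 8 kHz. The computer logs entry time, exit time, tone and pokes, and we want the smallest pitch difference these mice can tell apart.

Score every entry, and you will probably make their hearing look too poor. Mice dart through without meaning to drink, and those visits count as withholding, inflating false alarms and shrinking d′. So plot safe-visit durations, find the sharp peak of brief, pokeless visits, and set one cutoff just beyond it. Drop all shorter visits, whatever the tone or response. Convert each tone's pokeless fraction to a z-score, subtract safe from punished, and find where this d′ crosses 1. Report thresholds with and without exclusion, because some quick exits are real avoidance.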